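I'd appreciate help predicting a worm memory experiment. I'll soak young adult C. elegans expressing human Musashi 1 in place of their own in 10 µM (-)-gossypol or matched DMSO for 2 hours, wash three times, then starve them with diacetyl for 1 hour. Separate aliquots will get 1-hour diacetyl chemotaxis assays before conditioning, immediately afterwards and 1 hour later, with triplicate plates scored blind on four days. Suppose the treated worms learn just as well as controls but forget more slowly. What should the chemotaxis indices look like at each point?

I start from what the index measures, which is where worms end up after an hour. That depends on smelling diacetyl, being attracted to it and being able to crawl there. Memory here appears as a low index, so a sluggish worm could pass for one that remembers, and gossypol can disturb mitochondrial metabolism at sufficient doses.

How much sickness would that take? Ordinary impairment of movement or smell would already lower the index before conditioning. To fool me, it would have to be absent throughout that hour-long assay and then become substantial about two hours after washout. That is possible, but two hours at 10 µM is a modest exposure for adults with a poorly permeable cuticle, and three washes remove the external supply. An hour on the plate also gives mildly slowed worms time to arrive. I therefore think hidden toxicity is an unlikely explanation. A treated aliquot starved without diacetyl and tested at the final time would check it cheaply, and I would expect its attraction to remain high.

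If gossypol did nothing to memory, I would see both groups drop and recover together. If it made worms progressively ill, I would expect animals stranded near the origin, whereas worms that remember should disperse normally while showing little preference for the odour.

With equal learning and slower forgetting, I expect both groups to start high and alike, at roughly 0.8 to 0.9, and to fall equally immediately after conditioning, to perhaps 0 to 0.3. One hour later, the DMSO worms should have regained more of their attraction, perhaps reaching 0.5 to 0.7, while the treated worms remain lower, perhaps at 0.2 to 0.4. Those numbers are rough, but the pattern should be matching indices at the first two points and a lower index with gossypol only at the last.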